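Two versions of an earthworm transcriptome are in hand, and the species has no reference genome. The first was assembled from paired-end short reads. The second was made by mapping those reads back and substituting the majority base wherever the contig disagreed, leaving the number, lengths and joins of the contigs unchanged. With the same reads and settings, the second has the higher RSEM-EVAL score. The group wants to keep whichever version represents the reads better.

The decisive detail is that only individual bases differ. Its importance follows from how reads arise: a transcript is sampled according to abundance, fragmented, and read with occasional errors. RSEM-EVAL models this process, giving approximately

score = log likelihood of the reads + log assembly prior − penalty for contig number.

Recovering more sequence explains more reads, and that gain can outweigh the size costs of many duplicated or misjoined contigs. Across assemblers, the score therefore tends to follow completeness and can oppose TransRate, which prefers lean, correct output. Such comparisons need both scores, plus separate measures of full-length recovery and redundancy. The conflict varies between labs, so check for it by ranking structurally different candidates both ways.

Here, contig number and lengths are equal, so the size terms cancel:

score difference ≈ difference in read log likelihood.

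Copy numbers and joins are also unchanged, so neither can explain the gain. It comes from better agreement between reads and contig bases, which is what the group wants. Keep the second version on its higher score.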